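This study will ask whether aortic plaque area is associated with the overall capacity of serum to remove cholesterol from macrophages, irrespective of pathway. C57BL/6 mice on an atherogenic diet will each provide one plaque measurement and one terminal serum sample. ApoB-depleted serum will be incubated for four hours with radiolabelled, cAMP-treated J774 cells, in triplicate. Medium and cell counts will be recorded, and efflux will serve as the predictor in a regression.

The predictor will be total efflux from the treated cells. With this serum and cell line, cAMP adds two percentage points or less, so a total cannot stand for ABCA1-mediated transport. A question about that transporter would require every serum to be tested with and without cAMP and the difference reported. The present question concerns removal irrespective of pathway. Efflux that occurs without stimulation is part of the quantity of interest, and subtracting it would discard most of the relevant signal.

For each well, percent efflux will be calculated as 100 × medium counts / (medium + cell counts). The mean of the cAMP-treated, serum-free blanks on the same plate will be subtracted, and the triplicates will be averaged to give one value per mouse. Samples will be assigned to plates at random by staff unaware of the plaque measurements.

Plaque area will then be regressed on this value, with the animal as the unit of analysis. The slope and its 95% confidence interval will be reported as the association with overall cholesterol efflux capacity.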